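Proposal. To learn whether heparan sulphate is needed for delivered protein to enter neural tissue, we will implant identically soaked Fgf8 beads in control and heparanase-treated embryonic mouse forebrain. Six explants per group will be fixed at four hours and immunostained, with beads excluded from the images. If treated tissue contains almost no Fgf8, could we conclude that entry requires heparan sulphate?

Review. The whole interval between delivery and harvest goes unobserved, and whatever arrives and clears within it will seem never to have arrived. In allergen-challenged mouse lungs, a dye meant for macrophages can appear briefly in dendritic cells, possibly through engulfment, yet a final check misses it.

Your treated tissue likewise holds more Fgf8 than control at one hour and almost none at four, so you would mistake loss for failed entry.

The beads also cease to be equal sources, with signal roughly halving in treated tissue by four hours. Please add one- and two-hour harvests, and measure a thin band just inside every bead's edge, subtracting blank-bead background. Attribute gradient differences to the tissue only at times when bead signals match.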